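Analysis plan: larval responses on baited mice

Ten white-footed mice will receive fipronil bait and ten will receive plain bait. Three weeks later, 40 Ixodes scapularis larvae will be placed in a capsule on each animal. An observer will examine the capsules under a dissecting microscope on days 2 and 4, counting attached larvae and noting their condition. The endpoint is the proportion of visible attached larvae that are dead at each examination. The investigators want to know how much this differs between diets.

Capsule counts become misleading when the decline from day 2 to day 4 is taken as the number of larvae that completed a meal. On partly protected mice, that calculation exaggerates efficacy, and replete larvae have to be recovered instead. The endpoint here, however, concerns larvae that are on the skin and in view. It requires no inference about those that have left, and microscopy measures it directly. The examinations will therefore proceed as proposed.

1. Before infestation, write down the criteria for scoring a larva as alive or dead and as flat or engorging. Use the same magnification and lighting throughout, and conceal each animal's diet from the observer.

2. On day 2, inspect all the skin within each capsule. Record the number of visible attached larvae and classify every one.

3. Repeat the inspection on day 4, scoring what is present without reference to the earlier sheet.

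4. For each mouse on each day, divide the number of dead attached larvae by the total number of visible attached larvae. If none are visible, record that fact and leave the proportion undefined.

5. List the numerator, denominator and proportion for every animal, so that a mouse with many living, engorging larvae is not hidden in an average.

6. Average the proportions within each diet, separately for the two days. The mouse is the unit of replication, because larvae in one capsule share a host and its drug exposure.

7. Subtract the control mean from the treated mean for each day, and obtain a 95% confidence interval by resampling mice within diets.

8. Report these two differences, with their intervals, as the effect of the bait on the proportion of visible attached larvae found dead in place.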